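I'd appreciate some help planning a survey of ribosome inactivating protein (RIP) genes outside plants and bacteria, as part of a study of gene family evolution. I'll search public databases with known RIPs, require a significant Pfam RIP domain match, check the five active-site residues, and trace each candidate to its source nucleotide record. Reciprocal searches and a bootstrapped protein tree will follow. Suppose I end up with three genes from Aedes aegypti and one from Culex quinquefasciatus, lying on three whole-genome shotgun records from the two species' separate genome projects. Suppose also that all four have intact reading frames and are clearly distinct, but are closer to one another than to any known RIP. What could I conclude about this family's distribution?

Let's ask what separates these sequences from our reference RIPs, besides their apparent host. They come from shotgun assemblies of whole animals, which can include DNA from food, microbes or the laboratory. Tracing a hit to its record tells us which project produced it, but doesn't by itself establish whose DNA it was.

What would contamination require here, though? Two separate projects would have to pick up different members of the same otherwise unknown RIP group, spread over three records. A shared reagent contaminant should give nearly identical sequences, and ordinary plant or bacterial material should usually fall near known RIPs. We see neither. Related symbionts are the strongest alternative, because that error could recur in both projects and so survive our apparent replication. But that requires unrecognized RIP-bearing microbes to have entered both assemblies, with no positive evidence for them. Inheritance and duplication in mosquitoes explains the pattern more simply, and we can readily check for insect flanking genes and host-like read depth.

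We should also ask whether the comparison in the tree is even-handed. Divergent sequences can cluster through long branches or shared composition, so their placement among plant and bacterial RIPs may be unreliable. However, these four are also closer to one another than to any known RIP, and uncertainty about deep branches doesn't undo significant domain matches backed by reciprocal searches.

We can reasonably conclude that the RIP gene family extends beyond plants and bacteria into animals, specifically these two culicine mosquitoes. The genes most likely descend from one present in their common ancestor, with duplication producing the Aedes copies. Intact frames and any conserved active-site residues make function plausible, although activity needs an assay. These data alone don't establish that RIPs are widespread in insects, or distinguish horizontal acquisition from ancient inheritance followed by losses.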